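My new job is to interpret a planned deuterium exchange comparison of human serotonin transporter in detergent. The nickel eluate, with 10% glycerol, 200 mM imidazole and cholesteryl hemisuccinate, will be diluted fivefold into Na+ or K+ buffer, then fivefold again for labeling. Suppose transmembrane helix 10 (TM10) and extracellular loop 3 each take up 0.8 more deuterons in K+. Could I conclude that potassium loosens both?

That reading assumes that a leftover from purification is harmless because both tubes get the same amount. But two states of a protein can differ in what they are sensitive to. When one reacts to the background and the other ignores it, the reaction looks just like an effect of the variable I changed.

My leftover is imidazole, at 40 mM during equilibration and 8 mM during labeling. By an unknown mechanism, it raises this transporter's uptake in K+, in both of these regions, and has little effect in Na+. I could be exaggerating one potassium effect and inventing another. Nor can I dismiss both, since loop 3 also responds to K+ without imidazole.

So equal carryover would not cancel, and I could report only the increases and the residual concentrations, with the cause unresolved. To go further, I need protein dialyzed into each ion, with detergent and lipids unchanged and ligand binding confirmed. I will label it with and without imidazole restored to 40 and then 8 mM, at matched pH. An increase that vanishes on removal and returns on add-back depends on imidazole. Only the part that survives removal, beyond replicate error, belongs to the ion swap.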